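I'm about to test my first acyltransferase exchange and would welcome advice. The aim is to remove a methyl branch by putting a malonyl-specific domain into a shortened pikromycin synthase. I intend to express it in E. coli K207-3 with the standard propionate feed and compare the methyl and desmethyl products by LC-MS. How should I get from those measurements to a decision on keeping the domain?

Make the decision from cultures given extra malonyl-CoA. With propionate alone, this host supplies so little that a serviceable domain can yield mainly methyl product, or no detectable product. Providing malonate and the means to use it can turn the ratio around by over a hundredfold.

Start by inserting Rhizobium trifolii matC and matB, for malonate uptake and activation, downstream of ompW under lacUV5. Leave the cell's own malonyl-CoA synthesis alone.

Dilute an overnight culture 1:100 in EZ-rich medium and grow it at 37 °C until the OD600 is around 0.6. Bring it to 18 °C, then add 0.1 mM IPTG, 20 mM propionate and 20 mM disodium malonate at neutral pH. Shake for six days. If you have room, run three flasks with malonate and three without, and otherwise supplement them all.

Report both titres and their molar ratio, stating the host and feed. Around 1 mg/L of desired product is a realistic expectation. If malonate improves both its titre and its share, keep the domain and keep feeding malonate.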